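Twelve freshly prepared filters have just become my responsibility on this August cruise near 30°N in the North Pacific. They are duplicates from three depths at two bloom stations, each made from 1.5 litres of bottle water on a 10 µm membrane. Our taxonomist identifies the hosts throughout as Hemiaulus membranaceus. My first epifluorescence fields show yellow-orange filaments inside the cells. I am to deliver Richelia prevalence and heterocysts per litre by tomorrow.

My first question is whether a filter will show me the symbionts. It can fail in Hemiaulus hauckii blooms in these waters, where Richelia may fluoresce only red, blend with the chloroplasts and be hidden by the membrane. That calls for crushing live cells on glass. But my hosts are H. membranaceus, whose Richelia appears orange on filters, and orange is what I see. I can count these directly in the normal way.

1. I will match each filter to its station, depth and volume, and keep the microscope settings the same throughout.

2. I will scan each membrane in adjacent strips without overlap. If one is too crowded, I will count randomly chosen fields and record what fraction of the filtration area they cover.

3. For each host, I will note whether it contains an orange trichome with a terminal heterocyst, and how many heterocysts it holds. I will keep the records grouped by chain, since neighbouring cells are not independent. Obscured cells and trichomes lying outside hosts will go in separate columns.

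4. I will calculate prevalence as hosts containing Richelia divided by hosts scored.

5. I will divide the heterocyst tally by the volume examined. That is 1.5 litres for a complete scan, or 1.5 litres times the area fraction for a partial one. The same division gives me hosts per litre.

6. I will average the duplicates at each depth and show both values, along with the raw counts, so that readers can judge the precision. Variation among chains will inform the uncertainty in prevalence.

Tomorrow's table will name the host species and describe the values as direct epifluorescence counts. It will make no claim about nitrogen fixation rates, which need their own measurement. The twelve filters are enough for this job, so I can start on the first one now.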